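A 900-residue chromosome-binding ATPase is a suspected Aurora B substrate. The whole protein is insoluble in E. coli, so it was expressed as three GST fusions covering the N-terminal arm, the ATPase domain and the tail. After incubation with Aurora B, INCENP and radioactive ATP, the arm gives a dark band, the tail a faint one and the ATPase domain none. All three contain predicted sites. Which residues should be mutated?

Most people would discard the ATPase domain and mutate the arm. To see why that is premature, consider how a band arises:

Signal above background ∝ moles of fragment × sum over sites of (fraction accessible × fraction of accessible copies labeled).

Dividing by moles removes loading, but accessibility remains, and it depends on the construct. A flexible arm exposes its sites readily. A domain that misfolds in bacteria may hide them, taking the product to zero even for an excellent site. A blank lane therefore cannot distinguish absent sites from hidden ones. To separate them, keep the site and change its surroundings. A shorter piece of a blank fragment can label efficiently, although evidence on how often is thin, and misfolding is only the likely explanation.

The procedure follows from this.

1. Mark predicted sites and their conservation, including those inside the ATPase fold.
2. Cover each cluster in or beside the fold with a fragment of roughly 200 residues and a nested one of about 120. Cut into the domain if needed, preferably in loops, keeping flanking residues.
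3. Record solubility, since a clean band does not demonstrate folding.
4. Assay with INCENP, alongside kinase-dead, GST-only and no-substrate controls.
5. Calculate (signal − background) / moles of substrate. Advance a region if any fragment shows reproducible, kinase-dependent labeling.
6. Shorten or shift the negatives. Drop a region, provisionally, only when short, soluble versions also fail. They could still lack a distant docking site.

Biological importance appears nowhere in the formula, so mutate conserved sites from every positive region, however dark the arm is. Cutting can also expose normally buried residues. Confirm each site by alanine substitution or mass spectrometry, look for it in native protein, and test alanine and glutamate versions for rescue of a null mutant.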